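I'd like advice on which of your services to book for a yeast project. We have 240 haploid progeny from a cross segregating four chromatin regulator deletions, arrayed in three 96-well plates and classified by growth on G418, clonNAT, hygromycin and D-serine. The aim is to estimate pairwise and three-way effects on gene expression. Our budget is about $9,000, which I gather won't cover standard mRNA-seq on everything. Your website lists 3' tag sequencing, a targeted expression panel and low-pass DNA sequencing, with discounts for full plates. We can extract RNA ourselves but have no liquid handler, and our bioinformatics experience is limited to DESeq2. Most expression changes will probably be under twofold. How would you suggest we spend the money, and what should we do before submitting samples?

I'd book 3' tag sequencing on two full plates, about 12 isolates for each of your 16 genotypes, at 2 to 3 million reads each. Small interactions need replication more than depth, and the counts go straight into DESeq2. Get a quote first, since this needs to cost about $40 per sample to leave a reserve. If it's dearer, run nine per genotype, accepting weaker three-way estimates.

The targeted panel is better only if you already know which genes matter. Skip routine low-pass DNA sequencing, because the RNA will reveal most wrong genotypes and aneuploidies, and save it for ambiguous strains.

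Before choosing isolates, type the D-serine locus by PCR in all 240, testing for both the cassette and the intact gene. Those plate calls can be wrong in either direction even when controls and segregation look fine, and miscalls shrink the interactions you're after. Spot-check the antibiotic loci in about 30 strains, typing everyone at any locus with errors. Remove diploids and petites, and balance mating types. Rearray with a multichannel pipette so every harvest, extraction batch and plate contains all genotypes in random positions.

Grow without drugs and harvest quickly at an OD600 of about 0.5, going by density because the mutants will grow at different rates. Practice the extraction on a few spares, treat with DNase, and aim for RINs above 8 at a uniform concentration.

Request raw gene counts using an annotation that includes 3' UTRs, and check each sample's genotype against its counts for the four genes. In DESeq2, code each deletion as a factor and fit ~ batch + mating_type + (A + B + C + D)^3.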